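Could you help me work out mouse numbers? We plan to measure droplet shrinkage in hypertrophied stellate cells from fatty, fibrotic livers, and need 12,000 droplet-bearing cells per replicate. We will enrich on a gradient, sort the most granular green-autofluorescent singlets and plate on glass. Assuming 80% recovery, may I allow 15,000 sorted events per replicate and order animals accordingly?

Your arithmetic treats every event at the top of an indirect signal as a usable cell. Extremes can instead collect spoiled objects that give the same signal, and a budget based on event counts then overstates the supply.

In this preparation, the green cells with the highest side scatter mostly come out opaque and without discrete droplets, probably through damage. They still pass a fluorescence purity check. Your 15,000 events might supply only about 3,000 measurable cells, leaving every replicate short.

Change the gate before ordering. Display side scatter linearly, from the 561 nm laser if you can, and test-sort the medium and high bands of the green-bright cloud. Examine 100–200 cells from each under phase contrast and fluorescence, cap scatter where opaque cells take over, and keep the medium band. About half of that band should be intact, making your minimum 12,000/(0.5 × 0.8), or 30,000 events. Preparations vary widely, so base animal numbers on your own intact fraction and medium-band yield. Measure on the day of sorting, since the opaque share rises in culture.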